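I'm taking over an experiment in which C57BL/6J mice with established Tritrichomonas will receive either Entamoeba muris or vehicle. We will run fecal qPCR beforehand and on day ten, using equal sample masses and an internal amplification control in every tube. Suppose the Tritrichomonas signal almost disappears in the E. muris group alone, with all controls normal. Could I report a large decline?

A vanishing signal makes everyone think of PCR inhibitors, but normal internal controls would exclude them.

I am judging residents by what they shed, which can mislead. After simultaneous co-infection, fecal copies can stay flat while cecal burden falls, perhaps because feces miss protists in mucus. Since cecal burden tracks tuft transcripts, it needs measuring before anyone invokes metabolism or suppression, and ileal qPCR and cecal succinate won't do instead.

That mistake depends on a decline modest enough to escape notice in feces. Mine would be a near-total loss after adding the amoeba to an established population, which is just the sort of change that fecal qPCR detects well.

I'll keep to pellets, compare each mouse with its baseline and with the vehicle group, and report a large decline in Tritrichomonas if that is how it comes out.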